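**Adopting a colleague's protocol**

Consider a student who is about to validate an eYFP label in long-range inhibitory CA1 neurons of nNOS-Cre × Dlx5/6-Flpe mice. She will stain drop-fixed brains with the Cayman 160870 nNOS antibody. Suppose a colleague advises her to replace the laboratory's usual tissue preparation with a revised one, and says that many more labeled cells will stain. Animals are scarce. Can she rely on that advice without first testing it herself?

She can, if the advice is to drop-fix in 1% paraformaldehyde (PFA) for less than 24 hours. Heavy fixation conceals nNOS in these neurons. Roughly a third of their somata stain after two days in 4% PFA, while roughly three quarters stain after the gentler treatment. Her cells, species and antibody are the ones for which this holds, so she need not spend animals comparing fixatives. It remains unclear whether strength or duration does the harm, but the recipe lowers both.

Relying on the gain does not remove the ordinary controls from a validation. The specificity of the extra signal is unproven, so she should include a no-primary section and, if available, nNOS-knockout tissue. Injected mice lacking Cre or Flpe remain the test for reporter leak.

She should also expect about a quarter of somata to stay negative, and search their dendrites, where some cells stain exclusively. Her course is to adopt brief 1% fixation from the first brain, stain 50 µm sections at 1:1000, and score both compartments.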